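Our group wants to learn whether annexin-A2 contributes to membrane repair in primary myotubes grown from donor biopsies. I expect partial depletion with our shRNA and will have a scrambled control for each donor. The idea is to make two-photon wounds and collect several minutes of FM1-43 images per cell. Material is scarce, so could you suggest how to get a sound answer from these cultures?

Use your first cultures to find out whether the recordings are enough. With partial annexin-A6 knockdown in one immortalized line, using one shRNA, about half the traces cannot be classified, yet most wounded cells are gone within an hour while most controls remain. Counting only definite dye failures then risks making the effect look too small. Labs do not all get the same result, and it is unestablished for annexin-A2 or primary cells, so check yours. You can do so in the dishes you already plan to image.

1. Compare fusion in each donor's two cultures. There is limited evidence that annexin-A6 shRNA given before differentiation prevents myotube formation. Transducing about 8 hours into differentiation solves that, and may be worth trying if your fusion is poor. Assess depletion by immunofluorescence, as unfused myoblasts contribute to blots.

2. Plate on gridded glass, and photograph the targets and some neighbors that will stay unwounded in both groups.

3. Find a dose that most control cells survive. In the immortalized cells, 110 mW at 820 nm works as one 1.3-second scan of 1 square micrometer in 2 mM calcium. Confirm that yours tolerate it.

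4. Wound controls with and without calcium to guide your boundaries. Label low plateaus repaired, big ongoing rises unrepaired, and the remainder undetermined.

5. Above all, return one hour after wounding and record each photographed cell as present or missing. Discarding cells you cannot find would erase the outcome you came to measure. Compare the share of wounded cells lost between groups across independent experiments.

6. Before interpreting loss as failed repair, verify that the neighbors stayed, apply a viability stain, and see whether unrepaired traces foretell loss. Adhesion changes and off-target effects are other possible causes. Reserve cells for a second shRNA or a rescue.

If the traces split cleanly, you may need only the dye. If unwounded cells detach or dead ones stay attached, leave attachment out of your conclusions. If traces are ambiguous and the added loss occurs only after wounding, keep the one-hour visit for every donor and report loss and viability with all three trace categories.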